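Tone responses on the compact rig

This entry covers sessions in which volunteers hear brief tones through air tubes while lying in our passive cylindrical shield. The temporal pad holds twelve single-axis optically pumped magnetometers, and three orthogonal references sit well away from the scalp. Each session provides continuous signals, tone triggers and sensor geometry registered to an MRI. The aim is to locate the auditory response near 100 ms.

1. Filter, discard bad channels and regress out the references. Faulty channels would contaminate the others in the next step.
2. Apply first-order homogeneous field correction provisionally, because regression can leave enough interference to misplace the source. Multiply the data by M = I − N pinv(N), where N holds the n sensors' unit orientations as rows.
3. Multiply the lead field by M, estimate covariances from corrected epochs, and invert at rank n − 3. The model must reflect what was removed.
4. Process the same channels and trials without correction. Compare |peak mean − baseline mean| / baseline standard deviation at sensors and sources. This ratio decides the matter, because amplitudes may halve while noise falls further.
5. Retain the correction if the ratio improves across volunteers and the maximum lies near auditory cortex, where the lead field norm must be adequate. Poorly sensed locations can give convincing false peaks.
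6. Repeat the comparison whenever the rig or inverse method changes. Evidence is limited, and beamformers, quiet conditions or nearly parallel sensors over one field lobe may erase the benefit.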